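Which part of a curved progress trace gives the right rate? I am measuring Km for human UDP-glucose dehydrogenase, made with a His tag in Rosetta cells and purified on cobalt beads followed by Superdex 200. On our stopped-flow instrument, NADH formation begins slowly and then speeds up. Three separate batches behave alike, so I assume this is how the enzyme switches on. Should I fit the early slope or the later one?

**Accepted answer:** Neither slope will give the true Km with those batches. They agree because each picked up UDP-4-keto-xylose from the E. coli host. This UDP-xylose mimic stabilizes the inactive hexamer, causing your slow start and inflating both apparent Km values. Superdex, dialysis and 1 M salt all leave it bound, and a gel cannot show it.

Next time, while the protein is still on the beads, wash with **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**. Keep going until the released nucleotide peak at 260 nm returns to baseline. Do not add glycerol, which complexes the borate and drops the pH. Then elute and dialyze out the imidazole.

Verify removal in two ways. First, boil a concentrated aliquot for a minute, cool it and pellet the protein. The supernatant should have almost no absorbance at 262 nm, and otherwise you need a longer wash. Second, assay 100 nM enzyme with 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C. The trace should start straight, while five minutes of preincubation with 1 µM UDP-xylose should bring the lag back. You can then use the stripped enzyme's initial slopes.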